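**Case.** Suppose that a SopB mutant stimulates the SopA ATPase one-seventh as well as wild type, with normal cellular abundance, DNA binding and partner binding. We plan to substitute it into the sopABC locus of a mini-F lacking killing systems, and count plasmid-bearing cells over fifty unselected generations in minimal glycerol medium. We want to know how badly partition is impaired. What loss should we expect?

**Analysis.** One might first fear that the mutant protein is degraded, but its normal abundance answers that.

More important is that a graded defect will be judged by an endpoint that normally sits near 100%. Such endpoints can hold steady while their input falls a long way. Oysters injected with a filtered herpesvirus preparation can die as readily as with the unfiltered one, although most virus is gone, probably because what remains is more than enough.

Here the diminished input is ATPase stimulation and the endpoint is retention. With the genes next to their centromere, expect almost complete stability, inviting the false conclusion that partition is intact. This tolerance is a known property of the layout, but its explanation is open, and it persists under a constitutive promoter.

**Recommended design.** Keep that measurement to show what the natural system tolerates. In addition, clone the whole operon into a compatible low-copy vector, and pair it with a centromere-only test plasmid. A lac promoter on pSC101 works in a host without Lac repressor. Verify full stabilization by wild type, use empty vector to find the maximum loss rate, and select only for the supply vector. Expect this mutant to lose the test plasmid a few hundred times faster than wild type, and report both results.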